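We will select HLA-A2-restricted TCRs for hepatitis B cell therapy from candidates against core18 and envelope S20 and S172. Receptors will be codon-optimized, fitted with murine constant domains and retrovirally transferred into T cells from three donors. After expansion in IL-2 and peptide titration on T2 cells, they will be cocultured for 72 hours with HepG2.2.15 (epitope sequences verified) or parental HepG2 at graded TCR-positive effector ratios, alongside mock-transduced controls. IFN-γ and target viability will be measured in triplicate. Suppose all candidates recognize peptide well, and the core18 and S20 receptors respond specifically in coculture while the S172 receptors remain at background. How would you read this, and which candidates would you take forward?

Peptide-pulsed T2 cells and HepG2.2.15 ask different things of a receptor. T2 cells receive the finished epitope from outside. In HepG2.2.15, envelope protein must reach the cytosol, be cut correctly, and supply a peptide that survives transport, trimming and loading onto HLA-A2. Silence in coculture could arise anywhere along that route.

Several explanations look weak. The epitopes were verified, which removes sequence mismatch. Good peptide responses and ratios based on TCR-positive cells argue against poor receptor expression or pairing. The core18 and S20 responses show that the targets have working HLA-A2, and S20 shows that enough envelope protein escapes secretion to feed presentation of at least one epitope.

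However, sharing a protein does not guarantee sharing a fate. S172 lies in a hydrophobic, membrane-associated region, and it could be extracted poorly, cleaved internally or released with the wrong ends. HepG2-derived cells may also differ from infected or inflamed hepatocytes in proteasome composition and trimming. If the S172 T cells never start making IFN-γ, even 72 hours may not induce the processing machinery they need.

Insufficient avidity remains possible, since T2 loading can flatter a receptor. Yet several peptide-responsive receptors failing together by epitope points more toward scarce ligand than toward separate receptor defects. Pulsing HepG2.2.15 with peptide would probably restore recognition, but would bypass processing and leave the clinical question unanswered.

My reading, with moderate confidence, is that this line presents too little S172, so rejecting those receptors outright risks discarding useful candidates. I would take the core18 and S20 receptors forward, favoring those that kill specifically at low effector ratios. As one precaution, I would hold the S172 receptors in reserve and drop them only if they also fail against HBV-infected, HLA-A2-positive primary hepatocytes that an S20 receptor recognizes.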